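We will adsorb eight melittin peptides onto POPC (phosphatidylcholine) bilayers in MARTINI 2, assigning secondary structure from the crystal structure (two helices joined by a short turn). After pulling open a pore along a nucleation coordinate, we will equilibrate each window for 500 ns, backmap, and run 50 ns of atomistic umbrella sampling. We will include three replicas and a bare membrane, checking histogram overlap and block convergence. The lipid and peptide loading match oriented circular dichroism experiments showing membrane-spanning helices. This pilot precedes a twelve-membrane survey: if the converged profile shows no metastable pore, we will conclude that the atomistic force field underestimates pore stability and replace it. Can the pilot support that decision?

So a missing pore would be blamed on the atomistic force field, and I'm wondering what else could make it go missing. Lipid and loading match the experiments, which removes the obvious mismatch, although spanning helices don't by themselves prove a long-lived pore. The nucleation coordinate and bare membrane should handle the lipid defect, and water and headgroups can relax reasonably quickly after backmapping.

But what gets the peptides into the pore? They start on the surface, and the coordinate doesn't drive their insertion. That has to happen during the MARTINI stage, where secondary structure is an input. Assigning a turn makes those backbone beads more polar and the chain more flexible than in a helix. That could favour a bent melittin sitting at the pore rim, with both charged ends near the same surface, over one spanning the bilayer, though labs have had mixed results on that. Running for 500 ns won't correct a preference built into the model.

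Could the atomistic stage repair it? Straightening a peptide, moving its charged end across the membrane and rearranging eight of them could easily take microseconds, and we have 50 ns. So we'd probably be measuring whatever arrangement MARTINI handed over. Histograms could overlap and blocks agree while the peptides stay trapped, and all three replicas would share the bias. The bare membrane can't test it either.

Then a profile without a minimum could reflect the starting structures, and the pilot as designed can't justify replacing the force field. I'd add one arm with melittin assigned as a continuous helix and started spanning the pore, confirm that it still spans after backmapping, and run the same atomistic sampling. If the profiles disagree, preparation is controlling the answer. Only if those spanning pores also lack metastability would I start suspecting the force field, and I'd hold the survey until that comparison is in.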